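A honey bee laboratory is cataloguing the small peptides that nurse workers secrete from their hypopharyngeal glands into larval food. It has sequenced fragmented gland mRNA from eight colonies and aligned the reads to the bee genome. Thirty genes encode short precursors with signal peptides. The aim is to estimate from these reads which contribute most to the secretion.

Each read samples a piece of RNA, whether or not that piece encodes anything. Whole-transcript TPM therefore tracks depth averaged over the entire transcript.

Let f be the fraction of the length that is coding, and let the remainder, mainly 3′ untranslated sequence, be covered r times as deeply. Average depth then equals coding depth multiplied by f + (1 − f)r. If r is one, the multiplier is one and TPM serves well. But suppose f is a tenth and r is twenty. The gene is now credited with about eighteen times its coding depth, even though length has already been accounted for. A trace peptide could join the leaders.

Removing the multiplier means measuring coding depth directly. Set D = aligned bases between start and stop codons / coding length, with overlapping mates counted once. Rank on 1,000,000 × D / ΣD, summing over all coding genes and then averaging across colonies. Because wrong boundaries would corrupt D, examine where each leading gene's reads lie, including over the mature peptide.

Direct evidence is sparse, and D ignores translation, processing and stability, so compare with mass spectrometry where feasible.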